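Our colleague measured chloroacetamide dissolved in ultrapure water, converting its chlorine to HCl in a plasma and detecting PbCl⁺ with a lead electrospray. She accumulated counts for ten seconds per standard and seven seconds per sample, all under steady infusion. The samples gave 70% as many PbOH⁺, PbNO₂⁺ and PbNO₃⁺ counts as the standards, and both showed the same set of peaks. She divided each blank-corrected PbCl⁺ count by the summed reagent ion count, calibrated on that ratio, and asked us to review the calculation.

Her calculation is sound. Dividing by reagent ions overcorrects when a matrix acid, such as phosphoric acid, turns them into other lead ions that probably still ionize HCl. Chlorine response then falls much less than the reagent count does. Her solutions contain only the analyte and water, however, and no new peaks appeared. Counting for seven seconds instead of ten explains the whole decrease, and it scales PbCl⁺ and the reagent ions by the same factor. The ratio cancels that factor, so she can report the concentrations as calculated.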